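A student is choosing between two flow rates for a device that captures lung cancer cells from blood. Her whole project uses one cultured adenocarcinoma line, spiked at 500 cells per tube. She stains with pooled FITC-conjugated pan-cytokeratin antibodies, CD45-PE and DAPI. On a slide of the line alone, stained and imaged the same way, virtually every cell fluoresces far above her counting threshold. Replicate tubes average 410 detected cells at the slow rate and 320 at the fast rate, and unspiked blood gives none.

The line alone is uniformly bright with her existing stain.

1. When would such a cocktail undercount badly?

It fails when cells contain so little cytokeratin that direct conjugates leave most below threshold. Those cells need unlabelled primaries, a bright subclass-specific secondary and a CD45 antibody of another subclass.

2. Should she change her staining?

No. Her cells already clear the threshold comfortably, so amplification would add work with little to gain.

3. Which flow rate recovers more cells?

Recovery is 100 × detected / spiked. The slow rate wins, at 82% against 64%.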